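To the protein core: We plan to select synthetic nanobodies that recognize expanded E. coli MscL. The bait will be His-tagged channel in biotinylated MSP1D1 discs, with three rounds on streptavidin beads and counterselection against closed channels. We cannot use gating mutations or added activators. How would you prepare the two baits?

Your selection depends on a tiny, bounded membrane setting a protein's shape. Rules learned in large bilayers can fail at that scale, perhaps because the boundary fixes the area that the lipids must fill. If we chose a thin lipid for your expanded bait, both baits could be closed, and the selection would have no conformational difference to find.

In these discs, MscL defies bulk thickness. It remains closed in DMPC and DOPC, and shifts toward expanded states in long, saturated DSPC. We suggest DSPC for selection and DOPC for counterselection. We would mix channel, scaffold and lipid at about 1:1:80, allow 40 minutes at room temperature, and remove detergent overnight at 4 °C. Expect the DSPC bait to contain a range of shapes. Before round one, we would compare the baits by hydrogen-deuterium exchange, which should show greater uptake around the pore entrance in DSPC.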